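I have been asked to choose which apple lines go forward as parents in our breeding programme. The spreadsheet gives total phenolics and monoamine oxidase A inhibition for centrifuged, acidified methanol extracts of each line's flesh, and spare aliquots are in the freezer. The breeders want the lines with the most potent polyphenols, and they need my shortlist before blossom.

These numbers came from whole supernatants, where apple thaumatin-like protein can persist. Since that fraction also inhibits the enzyme, I could end up selecting parents partly for protein. The evidence covers just one cultivar, so I will check every line on reducing SDS-PAGE, looking for Coomassie staining around 33 kDa. Positive extracts will go through non-denaturing gel filtration, with collection extended beyond one column volume for sticky phenolics. Once the pools show no band, I will requantify their phenolics, assay them against column buffer and build my shortlist from those potencies.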